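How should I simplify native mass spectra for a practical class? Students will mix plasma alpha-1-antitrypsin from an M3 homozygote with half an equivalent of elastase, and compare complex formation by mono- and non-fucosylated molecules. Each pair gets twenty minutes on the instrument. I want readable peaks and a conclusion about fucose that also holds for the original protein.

Best answer: Simplifying a molecule can hide an effect that depends on the discarded parts. In the M1V variant, neuraminidase leaves core fucose attached yet eliminates its advantage with elastase, probably because that advantage is delivered by the glycan's sialylated ends.

For this to mislead, however, the intact protein must have an effect to lose. You are using M3, which shows no fucose effect even when fully equipped with sialic acid, so there is none for digestion to conceal.

Use neuraminidase in the ordinary way. Digest to completion, exchange into ammonium acetate and add the elastase. Have students pair peaks 146 Da apart, calculate complex over free intensity for each, and pool at least three independent experiments. They should find matching ratios within error.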